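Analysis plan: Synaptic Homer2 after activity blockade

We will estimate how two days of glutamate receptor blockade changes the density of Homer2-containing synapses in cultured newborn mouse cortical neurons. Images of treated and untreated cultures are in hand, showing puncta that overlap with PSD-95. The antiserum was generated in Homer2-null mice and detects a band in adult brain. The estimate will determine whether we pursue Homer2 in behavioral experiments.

Before counting puncta, we will measure Homer1, Homer2 and Homer3 in these cultures, at the imaged age and under both treatments. Blots will include adult brain and purified standards, initially 2–8 ng beside 25 µg of lysate, adjusted to span the signals. Expression in adults does not establish expression in young cultures. The immunized mice may also have responded to their remaining Homer proteins, so if Homer2 is sparse, an apparent treatment effect could belong to a relative. PSD-95 overlap would look the same either way.

We will assign bands using brain from the corresponding knockouts. Because blot reactivity may not predict binding in fixed neurons, we will then stain control cultures alongside cultures lacking each family member. Puncta persisting without Homer2 will not be attributed to it.

Cross-reactive serum will be adsorbed against the responsible paralog and revalidated before we collect new images. If Homer2 is undetectable, we will move to a preparation that expresses it, without claiming complete absence.

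Only Homer2-dependent staining will enter the comparison of puncta per dendrite length or inform the behavioral work.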